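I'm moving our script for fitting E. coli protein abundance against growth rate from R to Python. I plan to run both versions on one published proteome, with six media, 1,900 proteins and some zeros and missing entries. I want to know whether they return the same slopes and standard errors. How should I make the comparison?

All your slopes will come from one experiment, whose internal errors can't say how much another would differ. That matters when slopes are read as biology. They often change sign between studies, probably through noise and culture conditions, which is why genome-wide trends call for a weighted consensus of separate fits.

Your two programs, however, receive identical numbers. However unrepresentative a slope may be, both should return it, so disagreement between studies cannot alter your answer.

Go ahead with that proteome. Use the same detection filter, pseudocount and logarithm base, join the outputs by gene, and confirm that the same genes survive. Then compare slopes and standard errors within a small rounding tolerance, tracing any mismatch first to the handling of zeros and missing entries.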